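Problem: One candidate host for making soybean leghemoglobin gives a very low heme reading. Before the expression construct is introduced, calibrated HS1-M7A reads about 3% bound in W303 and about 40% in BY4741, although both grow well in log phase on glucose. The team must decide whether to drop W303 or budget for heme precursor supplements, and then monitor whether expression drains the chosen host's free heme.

Likely cause: The hosts differ at HAP1. Functional Hap1 in W303 keeps free heme low, so nearly empty M7A is normal. BY4741 reads higher because its Hap1 is defective, and such cells actually hold roughly a quarter less total heme.

Action: Do not reject or supplement W303 on this reading. Confirm both genotypes, then measure HS1 in W303. Calculate occupancy as (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2 and the limits come from heme-depleted and permeabilized, hemin-saturated cells of that strain. Substantial loading, around 70%, supports a normal free pool. Assay total heme separately, and judge the hosts by their yield of heme-loaded protein.

To monitor a drain during expression, plan on HS1 in W303, where M7A has almost no room to fall, and on M7A in BY4741, where HS1 is saturated. The W303 guidance is inferred from sparse baseline measurements, so read both sensors in your production medium and keep the one whose range best exceeds replicate noise.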